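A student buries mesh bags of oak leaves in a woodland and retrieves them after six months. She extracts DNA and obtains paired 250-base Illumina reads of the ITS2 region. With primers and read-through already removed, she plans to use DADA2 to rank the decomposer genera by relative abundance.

**Why might a plentiful decomposer be missing from her ranking?**

Base quality can crash partway along the reads of particular taxa. DADA2's truncQ=2 leaves those tails largely intact, so the pairs exceed the expected-error limit or fail to merge. Even the leading genus can disappear, inflating all the others.

**What should she do before filtering?**

She should process all libraries with Trimmomatic in paired-end mode, using SLIDINGWINDOW:5:20. Each read is cut where five consecutive bases first average below Q20, which preserves its sound portion. Pairs with both mates surviving go into filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, followed by error learning, denoising and merging.

**How can she tell whether this helped?**

Nobody knows how many fungi are affected, so she should also run the analysis without window trimming. She can then compare genus counts and the fraction of raw pairs merged per bag. Newly appearing genera suggest recovery. Vanishing long amplicons call for gentler trimming, because the mates must together cover the amplicon plus 12 bases.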